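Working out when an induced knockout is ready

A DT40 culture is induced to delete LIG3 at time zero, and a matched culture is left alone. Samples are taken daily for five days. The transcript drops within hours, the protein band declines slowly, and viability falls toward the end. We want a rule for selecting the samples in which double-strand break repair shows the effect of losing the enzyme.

A useful sample must satisfy two conditions: the enzyme has stopped working, and the cells have not started dying. Apoptosis sets the upper bound at about day 4.

For the lower bound, consider what generates each signal. RNA reflects the capacity to make new protein. A band reflects active protein plus any inactive or cross-reacting material. Only ligation requires function, and it collapses by days 2 to 3 while the band persists. Demanding an empty lane therefore pushes sampling past the upper bound.

Next, extract joining is the sum of three ligases' contributions. With cohesive-ended plasmid, the LIG1 and LIG4 terms are small, although both enzymes repair breaks in cells. Unfractionated extract thus serves as a LIG3 assay.

Combine 1 µg of whole-cell extract and 50 ng of cut plasmid in 20 µl of 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP and 1 mM DTT. After one hour at 25°C, deproteinize and quantify on agarose:

J = products/(products + linear substrate).

Select samples where J has reached its floor, ordinarily days 3 and 3.5. The lingering band is unexplained and outside evidence is mixed, so measure both bounds yourself.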